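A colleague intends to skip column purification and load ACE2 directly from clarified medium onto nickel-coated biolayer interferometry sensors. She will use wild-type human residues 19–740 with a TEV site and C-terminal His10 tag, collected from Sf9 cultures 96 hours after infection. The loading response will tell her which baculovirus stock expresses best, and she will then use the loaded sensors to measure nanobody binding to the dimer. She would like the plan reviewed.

The construct should change before she compares any stocks. A nickel sensor depends on the His tag just as a nickel column does, and this ectodomain removes that tag from itself while the culture grows. ACE2 is a zinc carboxypeptidase, so trimming C-terminal residues is its ordinary work. Her cells will secrete it normally, but much of it will be unable to load. She could discard a perfectly productive stock on that evidence.

I recommend the following revisions.

1. Introduce T371W. It blocks the substrate pocket and keeps the tag on while preserving the dimer. The little activity that remains is acceptable for a binding experiment.

2. Grow the mutant without EDTA. She can expect about 10 mg/L on purification, whereas adding EDTA as a second safeguard would bring that down to 1 mg/L or less.

3. Blot the supernatants with both anti-His and an antibody to the catalytic domain, including purified T371W as a stably tagged reference. Weak catalytic-domain staining points to an expression problem. If well-tagged protein fails to load, she should examine the sensor, pH and medium.

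4. Compare each nanobody's binding to the mutant with its binding to wild type, since she cannot assume that every surface is unchanged.

5. Make the wild type for that comparison separately. She should add 1 mM EDTA at infection, purify on EDTA-resistant nickel resin and hold the protein in 100 µM EDTA. This route needs at least ten times as much culture per milligram.

6. If she also wants to test for enzyme inhibition, use that wild-type batch. She should first dilute the EDTA to 1 µM, then incubate with 10 µM zinc chloride for 30 minutes at room temperature.

With these changes, she should go ahead and rank the stocks using T371W.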